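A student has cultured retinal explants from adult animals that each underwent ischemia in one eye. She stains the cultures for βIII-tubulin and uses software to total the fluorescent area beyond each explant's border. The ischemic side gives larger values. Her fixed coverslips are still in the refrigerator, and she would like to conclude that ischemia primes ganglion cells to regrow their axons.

Question 1. Why is her measurement insufficient for that conclusion?

Answer. It treats every labeled pixel as part of an axon. Müller cells and astrocytes also crawl out of explants, they do so in greater numbers after ischemia, and some contain βIII-tubulin. They could enlarge the area without a single extra axon. Real regrowth is also possible, but her total cannot distinguish the two.

Question 2. How should she measure the cultures?

Answer. Above all, she should add a stain for the glial marker GFAP and count only axons that lack it. With tubulin, GFAP, and nuclei labeled, she images all the way around explants of matching size. Working blind, she scores each thin, unbroken, tubulin-positive, GFAP-negative fiber that crosses a line 200 µm from the border. GFAP must be checked even there, because glial processes can be long and show no nucleus. She resolves overlaps with confocal sections, since deleting GFAP-positive pixels would also delete axons growing along glia.

She records migration separately as outside GFAP-positive area divided by explant area, and counts the cells carrying both markers. To allow for variable outgrowth, she averages about five to eight attached explants per retina and then compares each animal's two eyes.

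Question 3. What can she say about her original result?

Answer. Little is known about how much tubulin area glia contribute, so she must assess her own images. She classifies the signal as axonal, glial, or ambiguous, then compares axonal area with and without the ambiguous portion. If the increase holds both ways and crossing counts agree, she has evidence of greater regrowth in culture, though not in the living eye. If restaining fails, she can provisionally count clearly traceable fibers and report a larger βIII-tubulin-positive area that may represent axons, glia, or both.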